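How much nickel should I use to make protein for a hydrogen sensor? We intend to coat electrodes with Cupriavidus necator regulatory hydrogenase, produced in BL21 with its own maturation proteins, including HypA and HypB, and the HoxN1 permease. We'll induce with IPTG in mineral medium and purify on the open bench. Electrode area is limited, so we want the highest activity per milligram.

Most people would worry about purifying a hydrogenase in air, but the one you've chosen tolerates oxygen.

The harder matter is that you're asking for one number for a supply that passes through several biological steps. How much reaches its destination depends on the medium, on transport and on assembly, so an amount that is ample in one setup can fall short in a close relative.

You may see 1 µM recommended for the same organism's soluble hydrogenase. That can be sufficient in M9 autoinduction, where 25–100 µM adds nothing or reduces activity. Yet your enzyme, induced your way, can keep gaining up to 100 µM even with a permease. Borrow the low figure and you could get a feeble sensor, then blame the coating. Enzyme, medium and induction all differ, and which of them matters is unknown.

Treat 100 µM as a starting point only. It is lightly replicated, lacks a direct comparison with 1 µM, and other labs' findings are mixed. Run triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, expecting growth to suffer at the top. Record growth and specific activity, and make your electrode protein at the lowest dose that achieves peak activity.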